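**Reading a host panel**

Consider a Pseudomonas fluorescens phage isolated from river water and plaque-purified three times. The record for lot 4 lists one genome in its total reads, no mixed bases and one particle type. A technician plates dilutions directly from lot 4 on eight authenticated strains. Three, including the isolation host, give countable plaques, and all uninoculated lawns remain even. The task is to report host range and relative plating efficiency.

A host panel can mislead when plaque purification is the only evidence that a stock holds one phage. An unrelated companion may persist through several picks and add its own hosts to the list. Here, the genome and particle records already supply independent evidence, and they describe the very lot that was plated. The panel can be read in the ordinary way, without further purity work.

For each susceptible strain, choose a dilution with well-separated plaques and calculate the titer:

Titer (PFU/mL) = plaque count / (volume plated in mL × dilution)

Enter the dilution as a fraction, such as 0.000001 for a millionfold dilution. Divide each strain's titer by the titer on the isolation host to obtain its efficiency of plating. Record the other five strains as giving no plaques, and state the detection limit. Clearing seen only with concentrated lysate should not be scored as productive infection.

Report that the phage forms plaques on three of the eight strains, giving the efficiencies, medium, temperature and lot number.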